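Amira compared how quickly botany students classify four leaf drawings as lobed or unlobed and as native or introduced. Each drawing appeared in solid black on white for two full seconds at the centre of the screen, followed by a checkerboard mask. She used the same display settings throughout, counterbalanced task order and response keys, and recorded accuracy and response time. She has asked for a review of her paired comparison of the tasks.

Her comparison can go ahead. A shared mask causes trouble when it makes some items vanish more often than others, and those items share an answer in one task. An empty-looking trial then hints at that answer.

Here, each bold drawing is in plain view for two seconds before the mask arrives. Nothing is being hidden, so there is no such hint and no reason to tune drawings individually. She should report the mean within-student difference in correct response times with its confidence interval, alongside accuracy to check for a speed trade-off.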